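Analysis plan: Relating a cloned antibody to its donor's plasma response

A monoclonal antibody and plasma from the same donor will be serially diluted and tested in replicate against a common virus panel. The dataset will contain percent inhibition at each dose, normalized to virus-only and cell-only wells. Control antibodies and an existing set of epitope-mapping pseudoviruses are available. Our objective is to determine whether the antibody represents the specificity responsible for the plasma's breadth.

1. Choose the endpoint from the curve shapes. This decision matters most, because an antibody that blocks only a minority of each virus population has no IC50, however much is added. Scoring those viruses as resistant would understate breadth and wrongly implicate other specificities. We will fit y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope, leaving the plateau T free. If several plateaus fall near or below 50%, the whole panel will be scored at IC20. If curves approach complete inhibition, we will retain IC50.

2. Calculate potency. IC20 will mean 20% absolute inhibition, calculated as m × [20/(T − 20)]^(1/h). A sensitive virus must have T above 20 and show reproducible, dose-dependent inhibition reaching 20% by the highest dose.

3. Validate the threshold. Support for this cutoff is limited, so we will test controls on the same viruses at the same concentrations. An irrelevant antibody should give no IC20 values, and weak neutralizers should not become broad. If noise crosses 20%, we will raise the threshold above the control scatter, without reference to plasma results.

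4. Compare with plasma. We will define plasma positivity as ID50 above 100 and cross-tabulate the calls. We will calculate Spearman's correlation between IC20 and ID50, tying resistant viruses at the least potent rank. Overlapping calls and a strong negative correlation will support a match even if IC50 coverage is poor.

5. Report completeness. Tables will give maximum inhibition for every virus and breadth at IC20, IC50 and IC80.

6. Confirm independently. We will check whether epitope mutants resistant to the antibody also lose sensitivity to plasma.

7. Limit the conclusion. An antibody plateauing below 50% cannot itself generate the plasma ID50. More potent lineage members would be a likely explanation, unproven until isolated. We will not interpret IC20 breadth as protection.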